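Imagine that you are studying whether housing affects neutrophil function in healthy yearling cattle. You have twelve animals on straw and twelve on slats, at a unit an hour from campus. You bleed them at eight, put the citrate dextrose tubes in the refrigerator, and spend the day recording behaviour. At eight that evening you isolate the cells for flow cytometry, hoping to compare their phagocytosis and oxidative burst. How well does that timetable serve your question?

It serves it badly, because neutrophils keep dying in the refrigerator. Expect about ninety percent to be viable for the first three hours and about eighty percent at six. By your evening session, a third or more may be apoptotic, whether you chose citrate or EDTA. So start isolation within three hours of bleeding the first animal. Subtract travel, packing, handover and a margin, bleed in the time remaining, and send the tubes ahead with a driver. That limit comes from few animals, so check it against duplicate tubes processed immediately.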